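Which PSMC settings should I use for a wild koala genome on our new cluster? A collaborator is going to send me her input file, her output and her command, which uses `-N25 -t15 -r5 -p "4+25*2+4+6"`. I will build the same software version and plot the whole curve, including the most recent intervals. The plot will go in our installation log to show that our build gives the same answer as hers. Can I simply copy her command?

Your plot is going into an installation log, so its only job is to show that two builds turn the same input into the same output. Yes, copy her command.

The interval pattern needs attention when someone wants to read population history from the recent end of a curve. In koalas, a peak confined to one interval can appear or vanish according to how the first intervals are grouped, and it can be mistaken for a boom and crash. You are making no claim about koala history. If her curve has such a peak, a correct build should reproduce it, whether or not it reflects anything that happened to the population.

Run `psmc -N25 -t15 -r5 -p "4+25*2+4+6" -o local.psmc koala.psmcfa` on the file she sends. Compare the parameter estimates from the final iteration with hers, allowing for tiny rounding differences between machines. Then plot both outputs with the same mutation rate and generation time. If they match, save the command, version number and plot in the log, and mark the installation as working.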